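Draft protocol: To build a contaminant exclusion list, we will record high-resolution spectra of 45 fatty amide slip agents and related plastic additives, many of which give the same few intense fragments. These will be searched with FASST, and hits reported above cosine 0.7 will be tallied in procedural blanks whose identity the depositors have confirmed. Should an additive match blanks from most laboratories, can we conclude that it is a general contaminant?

Comments: Readers will ask whether public files labelled as blanks really are blanks, but the depositors' confirmation answers that.

The weaker link is that a rapid screen, run on trimmed data, also delivers the final judgement. Trimming probably takes away information that would have ruled candidates out, leaving resemblance overstated.

For this protocol, a scan from some other greasy background compound could pass because its simplified spectrum contains your intense fragments. The additive would seem to occur in more laboratories than the raw data support. You might then list it as a general contaminant and lead others to discard real signals at that mass. How large the excess is for these additives is unknown, so measure it. FASST's score should only propose hits, all of which need rescoring before the tally:

1. Obtain the original spectrum for every hit through its universal spectrum identifier. Leave unobtainable ones out.
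2. Recompute each cosine from unfiltered peak lists, pairing peaks one-to-one within 0.02 Da and keeping unpaired peaks in the denominator.
3. Accept raw scores above 0.7 with at least three matched ions, and use borderline mirror plots to adjust these cutoffs.
4. Record the proportion accepted for each additive separately.
5. Count laboratories from accepted hits only, and confirm important additives against standards under identical conditions before listing them.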